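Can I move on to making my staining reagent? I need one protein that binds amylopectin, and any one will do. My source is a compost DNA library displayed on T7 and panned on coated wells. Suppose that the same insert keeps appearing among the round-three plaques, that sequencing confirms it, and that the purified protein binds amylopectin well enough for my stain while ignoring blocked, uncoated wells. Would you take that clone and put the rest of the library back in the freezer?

Yes, stop at round three and make your reagent from that clone.

Longer selections matter when you are after something rare that has yet to show among the plaques. In T7 panning on mucin, a fucose-binding clone that starts at one in 10⁸ needs six or more rounds to make up about a tenth of the pool, so picking after three or four will very likely miss it. Rates for other binders and glycans aren't established. Someone surveying your library for rare binders should therefore plan at least six rounds and check the protocol with a known binder diluted into insertless phage.

You, however, need just one protein, and in the case you describe you have it. Recurrence alone would not be enough, because some enriched clones show no detectable binding, but your test of the purified protein settles that point. The pool may hold other binders that you haven't seen, and missing them costs your project nothing. Freeze the library, express a larger batch and get on with the staining.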